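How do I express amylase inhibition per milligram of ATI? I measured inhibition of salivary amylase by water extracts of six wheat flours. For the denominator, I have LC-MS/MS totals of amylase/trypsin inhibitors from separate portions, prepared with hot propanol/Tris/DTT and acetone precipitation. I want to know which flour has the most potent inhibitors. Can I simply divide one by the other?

Your denominator is probably low, which would inflate potency unevenly. That preparation recovers bulk protein well but tends to shortchange 0.19, 0.53 and WASI, without improving CM recovery. Remeasure after extracting 50 mg of flour twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 30 minutes, room temperature). Split the pooled extract before reduction, so that activity and ATI mass describe the same material, and then divide. Experience differs among labs, so compare both preparations in replicate, inhibitor by inhibitor. No established factor will rescue the old totals.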